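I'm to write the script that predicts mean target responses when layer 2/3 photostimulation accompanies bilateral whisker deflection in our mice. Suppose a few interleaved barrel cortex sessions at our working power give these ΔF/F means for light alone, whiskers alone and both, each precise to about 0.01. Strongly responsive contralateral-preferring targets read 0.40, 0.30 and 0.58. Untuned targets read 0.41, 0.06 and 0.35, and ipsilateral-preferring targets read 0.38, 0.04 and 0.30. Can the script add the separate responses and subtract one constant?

A single constant goes wrong when the classes miss their sums by different amounts. That happens in layer 2/3 barrel cortex with GCaMP6s, soma-targeted C1V1, 30 targets at 6 mW each and threshold bilateral deflection. Contralateral-preferring targets there reach their sum on average, while the others fall about 0.1 ΔF/F below theirs. So what matters is whether our best-driven cells stand apart.

I can read that from the supposed values, using D = P + S − C, where P is light alone, S is whiskers alone and C is both.

For contralateral-preferring targets, D is 0.40 + 0.30 − 0.58 = 0.12.

For untuned targets, it is 0.41 + 0.06 − 0.35 = 0.12.

For ipsilateral-preferring targets, it is 0.38 + 0.04 − 0.30 = 0.12.

The gaps are equal, and each is far larger than its uncertainty. These would be interleaved trials on our own rig, at the power we will use, which is exactly the check I would otherwise ask for. Exempting the contralateral group would predict 0.70 against a reading of 0.58. Whatever produces the loss, one constant describes it here.

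The script therefore needs these steps.

1. I'll select the targets that light actually activates, since those are the cells the constant is meant for. Untargeted neighbours stay out of the average.
2. I'll calculate mean P and S with the same baseline and response window as in the calibration sessions.
3. I'll add the two and subtract 0.12 ΔF/F, regardless of side preference. This returns 0.58, 0.35 and 0.30 for the three groups.
4. I'll report the predictions as group means and store the power and stimulus settings alongside them.

Given those readings, I'm going ahead with P + S − 0.12 for every target class.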